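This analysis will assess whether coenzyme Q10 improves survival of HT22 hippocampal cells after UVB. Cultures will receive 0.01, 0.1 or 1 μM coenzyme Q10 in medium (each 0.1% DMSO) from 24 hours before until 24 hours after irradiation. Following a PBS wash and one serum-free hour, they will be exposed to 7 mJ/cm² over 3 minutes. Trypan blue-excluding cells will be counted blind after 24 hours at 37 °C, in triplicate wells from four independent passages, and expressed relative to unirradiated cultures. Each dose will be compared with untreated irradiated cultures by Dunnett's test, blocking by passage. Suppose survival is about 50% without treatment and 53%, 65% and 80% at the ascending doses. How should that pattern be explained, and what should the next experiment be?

Your treated wells differ from the untreated ones in receiving DMSO as well as coenzyme Q10. At 0.1%, roughly 14 mM, DMSO could scavenge radicals or mildly stress cells, and that effect would not cancel in the Dunnett comparisons. It does cancel between doses, however, and survival rises from 53% to 80% at constant solvent. For DMSO to explain the top result, it would have to add about 30 points, yet the lowest dose contains just as much and adds only three. The wash and serum-free hour also give it time to leave the cells if that medium is unsupplemented. Solvent is therefore not a credible explanation for the gradient.

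The other consideration is that viable counts reflect division as well as death. If the unirradiated reference is untreated, any growth stimulation by coenzyme Q10 would be scored as survival. It would need to produce 60% more cells in 48 hours, about two-thirds of an extra doubling, to explain everything. That is unlikely in an already rapidly dividing line, although reduced growth arrest after UVB could contribute.

I would read the pattern as concentration-dependent protection by coenzyme Q10, with little effect at 0.01 μM and about 60% of the UVB-induced deficit prevented at 1 μM. The likeliest explanation is that its reduced form limits membrane oxidation and helps preserve mitochondrial function, although counts alone cannot establish this. Next, test that mechanism using 0.1 and 1 μM against matched vehicle, with and without UVB. Measure lipid peroxidation, mitochondrial superoxide and membrane potential over the first few hours, followed by cell death, including floating cells, at 24 hours. Include cyclobutane pyrimidine dimers immediately after exposure. I would expect less oxidation and death with unchanged initial dimers, showing that the cells receive the same insult but tolerate it better.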